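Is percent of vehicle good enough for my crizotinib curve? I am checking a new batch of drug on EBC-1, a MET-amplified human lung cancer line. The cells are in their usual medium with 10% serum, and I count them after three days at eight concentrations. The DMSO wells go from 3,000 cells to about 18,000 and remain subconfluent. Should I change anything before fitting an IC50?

Best answer: Go ahead. Divide each count by the DMSO mean and fit a four-parameter logistic curve.

Trouble arises when amplified cells still need hepatocyte growth factor (HGF), which serum, EGF and insulin may not replace. They barely divide and so look insensitive. Such cells need HGF from first plating and drug tests with and without it. Labs report mixed results on this, so check control growth in each new line.

Your controls multiply sixfold, leaving plenty of growth to inhibit. Keep your medium, since adding HGF could blunt the response.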